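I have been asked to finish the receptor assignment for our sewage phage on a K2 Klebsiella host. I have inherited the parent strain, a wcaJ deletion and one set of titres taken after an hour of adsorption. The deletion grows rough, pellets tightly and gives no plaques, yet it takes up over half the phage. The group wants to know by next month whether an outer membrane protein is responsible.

Before I chase proteins, I need to know what is left on these cells. Their appearance tells me only that most capsule has gone. Even ΔwcaJ can keep very large polysaccharide and bind most phage in an hour, when an equally rough mutant binds next to nothing. My answer could depend on which gene we happened to delete.

So my priority is to get at least one different capsule mutant, plus a spontaneous rough, resistant isolate if possible, to run beside the parent and ΔwcaJ.

I will extract about 10⁹ CFU of each with hot phenol and water, remove protein and nucleic acid, precipitate with ethanol, ultracentrifuge away lipopolysaccharide (LPS) and dialyse. The extracts go on 12% SDS-PAGE with alcian blue, and LPS gets its own silver stain. I need the size distribution, especially above 250 kDa, since rising LPS could hide falling capsule in a total measurement.

Next I will follow adsorption at matched cell densities, including 10 and 60 minutes, and stop the parent before progeny appear. Percent adsorbed is 100 × (1 − free titre / time-matched cell-free titre). I will score spots apart from plaques, because haze may just be enzyme activity.

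Then I will read the gel and curves together. If only mutants with large polymer gain phage over time, that polymer is my leading candidate. If one barely binds while keeping LPS and the candidate proteins, those alone probably cannot explain attachment. Binding without detectable polymer would justify double mutants to test another receptor. I should also complement each deletion and measure neighbouring gene expression, in case other transferases have dropped.

I must not assume our mutant retains anything. The evidence is narrow and correlational, and labs disagree, so I have to check our strain. Alcian blue also stains other polymers, so I will confirm any band with capsule antiserum. Until I have a gel, I will report reduced adsorption with residual capsular material not excluded.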